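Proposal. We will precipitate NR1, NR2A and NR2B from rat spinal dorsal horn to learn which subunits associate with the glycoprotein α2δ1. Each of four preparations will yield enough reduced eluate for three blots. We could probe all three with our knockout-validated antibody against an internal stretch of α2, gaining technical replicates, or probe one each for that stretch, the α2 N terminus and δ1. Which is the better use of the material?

Review. Under the first option, every measurement depends on one small patch of a protein that may be modified differently in each complex. A probe counts only the patches it can reach, and replication repeats any undercount faithfully. Cytometrists meet this with the receptor Siglec-1, which binds sugars on its own cell and thereby partly escapes one antibody, while another is barely affected.

Here, each subunit may collect its own pool of α2δ1, and a poorly recognised pool would be scored as a missing interaction. In mouse periaqueductal gray, an antibody to residues 527–576 detects α2δ1 in the input and with NR2A, yet essentially misses it with NR1 and NR2B, possibly because of differing glycosylation. For rat cord this is only a suspicion, but knockout validation cannot dismiss it.

I recommend the second option, since the internal antibody alone could make a shared association look NR2A-specific. Put input and control IgG precipitate on every blot, and use gradient gels and 0.2 µm PVDF to retain the small δ1 chain. Accept a partner when both N-terminal and δ1 signals reproducibly exceed IgG, even if the internal blot is empty.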